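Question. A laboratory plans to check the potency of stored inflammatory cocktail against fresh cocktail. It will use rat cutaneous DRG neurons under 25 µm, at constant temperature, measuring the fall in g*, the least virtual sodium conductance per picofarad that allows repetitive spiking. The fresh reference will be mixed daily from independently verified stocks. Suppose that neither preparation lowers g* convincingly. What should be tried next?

Model answer. Degraded mediators are the obvious suspect, but cannot explain failure of a fresh, verified reference.

Consider instead the distance that the detector can travel. A bioassay that rests near its fully stimulated value reports strong and weak samples alike as feeble. Small neurons rest close to repetitive spiking, so potent cocktail lowers their g* by only 10–30%, and good stock might be discarded.

Switch to transiently spiking neurons above 30 µm, in which the fall is roughly 45–65%, and confirm this first with fresh cocktail. Measure each cell before and during exposure, from −65 mV. Find rheobase afresh as conductance is raised, and take g* as the point where rheobasic stimulation gives more than three spikes. Compare the preparations by absolute fall, allowing for baseline. Potent cocktail can drive g* to zero, so keep those cells and avoid log ratios.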